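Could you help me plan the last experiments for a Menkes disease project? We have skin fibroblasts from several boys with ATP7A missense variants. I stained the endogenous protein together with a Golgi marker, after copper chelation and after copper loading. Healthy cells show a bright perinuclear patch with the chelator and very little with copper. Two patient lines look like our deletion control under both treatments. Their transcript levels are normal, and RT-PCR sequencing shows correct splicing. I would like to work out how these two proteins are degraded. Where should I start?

Your healthy cells nearly lose their staining in copper, although copper mainly moves the protein. Endogenous ATP7A is visible largely because it gathers in the trans-Golgi network, so a normal amount spread through the cell can resemble your deletion control. With normal RNA, suspect failed Golgi localisation first, and hold off on the degradation work.

1. Record both lines as unresolved.
2. Run a Western blot of their whole-cell lysates beside healthy and deleted cells, with a loading control. This is the deciding experiment, because the band does not depend on where the protein was.
3. If the band is normal, report that the protein is present but fails to concentrate in the Golgi, and study its trafficking and retrieval. Use fractionation or surface labelling before placing it in vesicles or the plasma membrane.
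4. If the band is weak or missing, blot cultures grown at 30 °C and 37 °C together. More protein in the cooler culture supports a folding defect.

The expectation of dispersal rests on few patient lines, so let each blot decide.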